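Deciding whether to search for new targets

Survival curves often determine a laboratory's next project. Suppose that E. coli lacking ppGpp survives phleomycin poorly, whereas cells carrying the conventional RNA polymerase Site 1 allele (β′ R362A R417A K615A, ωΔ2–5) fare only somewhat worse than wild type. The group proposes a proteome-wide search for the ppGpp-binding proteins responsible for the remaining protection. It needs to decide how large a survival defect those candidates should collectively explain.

The gap between two strains measures other routes only if the mutated route is fully disabled. The conventional allele, designed from low-resolution structures, chiefly removes phosphate contacts and leaves guanine recognition largely intact. Much of the apparently unexplained protection may therefore belong to Site 1 itself.

Establish the real gap before funding the search.

1. Construct β′ K615A I619A D622A Q623A, retaining normal ω, to dismantle the guanine pocket.
2. Titrate purified elongation complexes against 0.1 µM radiolabeled ppGpp and spot onto nitrocellulose. Require clear wild-type binding and negligible mutant binding.
3. Repeat the dose series with wild type, the pocket mutant, the ppGpp-null strain and the combined mutant. At doses leaving countable survivors, the combination should be no more sensitive than the null.

Expect the pocket mutant to close most of the gap. Only its remaining difference from the null is a reason to seek other proteins. A small remainder at low ultraviolet doses suggests that such targets exist, but measure the remainder for phleomycin before designing a screen around it.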